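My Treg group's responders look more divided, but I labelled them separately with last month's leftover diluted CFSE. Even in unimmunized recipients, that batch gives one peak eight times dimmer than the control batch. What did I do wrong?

The old CFSE had most likely hydrolysed. It degrades quickly once diluted in aqueous buffer, and more slowly in DMSO that has picked up moisture, so it labels weakly. A single peak in unimmunized recipients says those cells simply started dimmer. Eightfold is three halvings, so against the control batch's gates, undivided cells look as though they've divided three times. Labelling the groups separately then made that dye difference look like a Treg effect.

You may be able to rescue the run. Set generation zero for each batch from its own unimmunized recipients, refit the peaks and compare division indices. The dim batch reaches autofluorescence three divisions sooner, so pool the later generations at the same division number in both groups. If the peaks won't resolve, fall back on absolute responder numbers per node, provided a congenic marker separates them from host cells and Tregs. Treat either result as provisional, since CFSE loading can itself affect survival and proliferation.

For the repeat, dissolve fresh CFSE at 5 mM in anhydrous DMSO and freeze single-use aliquots at −20°C, dry and dark. Wash the responders free of serum, resuspend at about ten million per mL in PBS, and mix rapidly with freshly diluted dye to a final 2 to 5 µM. Incubate for 10 minutes at 37°C, quench with five volumes of cold complete medium and wash twice. Most importantly, label all the responders in one tube and only then split them and add Tregs.

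Serum carryover or too many cells in the labelling tube can also give dim staining. To check, label spare splenocytes with old and fresh dye side by side. If only the old dye is dim, you have your answer; if both are bright, look at your washing and counting.

Before injecting, run a few cells to confirm one bright, tight peak. Keep the unimmunized recipients as your generation zero, though, because CFSE drops considerably over the first day even without division.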